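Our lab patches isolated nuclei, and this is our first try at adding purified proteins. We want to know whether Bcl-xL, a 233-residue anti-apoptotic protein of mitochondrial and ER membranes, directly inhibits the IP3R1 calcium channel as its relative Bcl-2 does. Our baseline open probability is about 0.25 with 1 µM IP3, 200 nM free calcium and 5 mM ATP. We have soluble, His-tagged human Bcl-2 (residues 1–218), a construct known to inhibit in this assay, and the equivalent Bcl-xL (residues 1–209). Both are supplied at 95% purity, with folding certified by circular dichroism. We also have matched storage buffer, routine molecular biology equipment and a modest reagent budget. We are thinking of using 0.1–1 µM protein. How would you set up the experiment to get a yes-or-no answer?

The protein must first reach the channel's cytosolic face. In an on-nucleus patch, that face points into the pipette, so protein added to the bath after sealing cannot reach it. It belongs in the pipette solution. Storage buffer comes with it and could shift free calcium, but matched buffer in the usual calcium-buffered solution covers that. Gross misfolding is unlikely given the circular dichroism.

What arrives at the membrane, however, is Bcl-xL without its last 24 residues. These are known to form the membrane anchor, which concentrates and orients the native protein beside the channel and might itself contact it. The soluble fragment must find its site from solution. Inhibition by this fragment would be informative, but no effect could simply mean that the necessary part was removed.

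Truncated Bcl-2 works, which might seem to settle the matter. Yet that shows only that Bcl-2 binds well enough without its anchor. A relative with weaker affinity in its soluble domain could depend on anchoring, and neither purity nor folding tests this. A working positive control would then make a false negative look convincing. Raising the concentration cannot replace a missing contact and adds more impurities. Anchor dependence is a risk rather than an established fact here, but it is enough to prevent the fragment from delivering a trustworthy no.

The plan is therefore to buy or express full-length Bcl-xL and make it the deciding test, with the fragment alongside and Bcl-2 as the positive control. Because the tail encourages aggregation and may require detergent, the preparation should be cleared by centrifugation, quantified afterwards and compared with its own exact vehicle. Interleaved patches should receive 0.1, 0.3 or 1 µM protein under the existing conditions, where an open probability of 0.25 leaves room to see a fall, with each nucleus counted as one replicate.

A reproducible fall relative to vehicle means yes. If full-length protein leaves activity unchanged, with enough precision to exclude an effect like that of Bcl-2 in the same sessions, the answer is a reasonably confident no under these conditions.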